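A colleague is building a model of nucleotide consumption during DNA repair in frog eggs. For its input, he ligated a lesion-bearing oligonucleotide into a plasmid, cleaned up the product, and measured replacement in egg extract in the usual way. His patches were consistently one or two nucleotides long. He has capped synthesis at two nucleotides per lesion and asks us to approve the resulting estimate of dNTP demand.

The estimate could be much too low. His ligated plasmid was relaxed, a state that largely conceals longer patches in egg extract; negative supercoiling can make them the majority. He should treat half his DNA with gyrase and ATP for about three hours at 37°C, mock-treat the rest, repurify both, and check supercoiling on a chloroquine gel. He should then remeasure both together, counting replacement on either side of the lesion, and run the model with each distribution. Evidence here is sparse, and which form better represents chromatin remains unknown.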